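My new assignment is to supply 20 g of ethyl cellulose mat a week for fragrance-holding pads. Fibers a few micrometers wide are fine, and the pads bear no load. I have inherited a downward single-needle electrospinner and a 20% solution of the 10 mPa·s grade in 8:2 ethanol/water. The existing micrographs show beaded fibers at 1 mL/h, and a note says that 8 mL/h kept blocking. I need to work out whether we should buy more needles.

Before ordering anything, I should look far above 8 mL/h. Taking that failure as the ceiling assumes that spinning only gets worse with flow, but this formulation can steady again at 100–150 mL/h. Fast feed probably leaves the tip no time to dry, and ethanol loss may solidify the jet before it lands. That could give me my weekly batch in about an hour instead of about a hundred.

I will work in the hood, ground the collector, and confirm that the pump can handle the back pressure. With a 22 G needle and 15 kV across 20 cm, I will run 1, 10, 30, 60, 100, and 150 mL/h, however ugly the middle settings look. A cone that disappears into the needle is expected.

Each ten-minute collection gets vacuum-dried and weighed. Yield is dry mass divided by the polymer delivered, which is rate × time × grams per milliliter. After electron microscopy, I will pick the highest reproducibly steady rate with separate, unbeaded fibers. They should be porous and rather weak, which these pads can tolerate. The numbers rest on one apparatus, so my own screen decides.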